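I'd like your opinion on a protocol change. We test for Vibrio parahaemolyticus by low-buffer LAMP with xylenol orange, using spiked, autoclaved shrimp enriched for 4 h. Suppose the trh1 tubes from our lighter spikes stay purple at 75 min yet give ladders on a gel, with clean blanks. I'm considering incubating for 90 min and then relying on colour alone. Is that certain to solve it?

No. Ninety minutes is the first thing to try, but its benefit isn't established.

Left as it is, your assay would clear contaminated shrimp. A ladder from a purple tube, with clean blanks, indicates that amplification occurred and the readout failed. With trh1 in this material, colour can require around a thousand times more starting cells than buffered LAMP or qPCR. The likely reason is too little acid from weak amplification, although buffering by the extract is also possible.

To test the change, prepare replicate shrimp portions at tenfold levels from 1 to 10,000 CFU per 2.5 g, plus unspiked ones. Enrich and extract as usual, and record colour at both 75 and 90 min. Run those same extracts in buffered LAMP (20 mM Tris-HCl, 65 °C, 75 min) and compare the limits. Check that your negative controls stay negative for the longer time. Purified DNA won't settle this, nor will titrating dye against strong positives.

Keep retesting trh1 colour negatives with buffered LAMP unless colour comes to match it on both spiked and naturally contaminated shrimp.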